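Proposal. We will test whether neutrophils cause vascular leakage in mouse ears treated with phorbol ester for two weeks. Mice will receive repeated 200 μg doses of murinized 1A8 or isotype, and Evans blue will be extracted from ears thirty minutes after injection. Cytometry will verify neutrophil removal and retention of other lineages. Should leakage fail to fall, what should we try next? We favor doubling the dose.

Review. Your fallback treats a null result as too little removal, but the design never asks whether anything has increased. When two populations can do similar work, growth of one may disguise loss of the other. Monocytes also release mediators that make vessels leak, so a surplus might keep dye levels high and wrongly exonerate neutrophils.

This antibody can already deplete essentially completely at your dose, while raising blood and skin monocytes by an unknown route. Whether that affects leakage is untested.

Instead of escalating, count both cell types per microliter during dosing and per ear in companion mice. If monocytes exceed those of inflamed controls, make your next experiment a repeat with rat 1A8 and its own isotype. It depletes less well, so read the dye result only after confirming substantially fewer ear neutrophils and unchanged monocytes.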